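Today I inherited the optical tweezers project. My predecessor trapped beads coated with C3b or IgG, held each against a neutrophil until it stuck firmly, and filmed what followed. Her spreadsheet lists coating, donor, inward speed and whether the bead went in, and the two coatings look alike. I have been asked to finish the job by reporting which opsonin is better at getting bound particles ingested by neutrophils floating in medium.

The trap imposes contact much as a micropipette does, and pipette delivery can conceal C3b's weaker uptake. I can't be sure tweezers do likewise, so I'll keep her films for mechanics and test freely shaken samples.

I need fluorescent beads with matched, nonsaturating coatings. After incubation I'll chill each sample and quench outside beads in half of it. Background-subtracted means over all neutrophils give me Q (quenched) and U (unquenched), while free beads give the surviving signal fraction r. Assuming unchanged brightness inside, I'll rank by (Q/U − r)/(1 − r) for each donor.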